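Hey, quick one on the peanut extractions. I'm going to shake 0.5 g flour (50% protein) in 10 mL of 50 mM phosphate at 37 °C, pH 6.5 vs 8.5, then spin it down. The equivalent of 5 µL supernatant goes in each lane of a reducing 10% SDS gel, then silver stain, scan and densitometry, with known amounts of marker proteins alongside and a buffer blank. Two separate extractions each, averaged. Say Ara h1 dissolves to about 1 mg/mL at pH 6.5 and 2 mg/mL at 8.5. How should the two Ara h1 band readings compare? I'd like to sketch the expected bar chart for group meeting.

At that loading, expect the two readings to be similar, with much less than the true twofold difference, because both bands will saturate the silver stain.

Five microlitres at 1 and 2 mg/mL puts 5 and 10 µg of Ara h1 in the lanes. Silver staining is only linear from roughly a few nanograms to a few tens of nanograms per band, so you would be about a hundredfold or more over the top. You'll get two heavy blobs near 63 kDa, possibly with pale centres, in dark lanes. The pH 8.5 band may be broader, but its reading won't scale with amount. The markers can't calibrate a saturated signal, and averaging the extractions won't recover it.

Dilute both supernatants equally, trying 1:250, 1:500 and 1:1,000. At 1:500 you'd load 10 and 20 ng, which you can bracket with your standards. Alternatively, load about a fifth as much and use Coomassie. Sketch bars at 1:2 for the diluted samples, but draw them nearly level for the protocol as written.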